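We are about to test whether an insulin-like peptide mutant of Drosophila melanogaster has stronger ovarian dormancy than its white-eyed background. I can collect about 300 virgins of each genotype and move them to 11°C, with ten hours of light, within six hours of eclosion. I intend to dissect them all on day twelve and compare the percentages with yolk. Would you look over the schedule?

Yolk incidence in such flies rises, falls and rises again without rewarming. Expect roughly half to be positive around day twelve, the fewest near three weeks, and about half by six to nine weeks. Your date probably precedes the deepest arrest.

Spread each genotype across weeks 0, 1, 2, 3, 4, 6 and 9, with four independent vials of ten each time. Count females with any chamber at stage 8 or later. Locate your background's own minimum, which may be shallow, then compare genotypes there for depth and afterwards for persistence of arrest.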